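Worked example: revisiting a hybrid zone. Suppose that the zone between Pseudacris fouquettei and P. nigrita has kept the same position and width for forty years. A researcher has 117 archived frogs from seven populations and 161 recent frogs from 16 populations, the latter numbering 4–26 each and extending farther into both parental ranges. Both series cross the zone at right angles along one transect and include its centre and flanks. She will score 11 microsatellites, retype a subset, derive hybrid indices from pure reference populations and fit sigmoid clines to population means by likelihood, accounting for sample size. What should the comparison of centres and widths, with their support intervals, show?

Let's start with what forty years of storage could have done to the old tissue. We aren't told the preservative. Freezing and ethanol generally leave short microsatellite targets usable, while formalin crosslinks and fragments DNA, so that longer alleles can drop out during PCR. Random dropout makes heterozygotes look homozygous but barely moves a population's mean ancestry. To shift the cline, losses would have to favour one species' alleles consistently across much of an 11-locus panel. Nothing here suggests that, and serious degradation should show up as failed reactions and disagreements on retyping.

Next we have the dyes, polymer and size standard, which can shift apparent allele lengths between runs. That would matter if old alleles were binned differently from the references. However, she is genotyping both series herself against the same references, so routine common binning keeps them on one scale.

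The most visible difference is the sampling, with seven populations against sixteen that reach farther out. Could that widen the recent cline? It could if we measured width as the span of sites containing hybrids, or if the old series missed a flank. But fitted width comes from the sigmoid's maximum slope, and both series cover the centre and flanks along the same perpendicular transect. The extra distant sites mainly pin down the plateaus, whose meaning is already set by the pure references. A mean from four frogs is noisy, but the likelihood gives it correspondingly little weight. These differences chiefly affect precision.

We should therefore see centres and widths that agree within sampling error, with overlapping support intervals, probably broader for the archived series and especially for its width. A model sharing one centre and width should fit about as well as separate clines. She can report no detectable change, with the intervals showing how large a change could have been missed.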